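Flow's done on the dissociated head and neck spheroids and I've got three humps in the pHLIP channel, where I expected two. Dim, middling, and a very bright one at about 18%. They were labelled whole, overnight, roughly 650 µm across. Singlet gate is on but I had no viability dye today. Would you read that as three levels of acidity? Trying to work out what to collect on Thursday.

Not yet. The middling hump may be rim cells that adsorb peptide regardless of pH, the dim one the layer beneath, and the bright one the acidic core, where inserted peptide builds up during long labelling. That pattern may not hold for your line and timing. The bright 18% could also be dead or damaged cells, since spheroids of 650 µm often have a necrotic core, and leaky cells can take up a lot of peptide.

You can get a hint today by backgating the bright hump onto forward and side scatter. Low forward scatter with raised side scatter suggests dead cells, while high values for both suggest large cells or doublets that slipped through the gate. Overlay unlabelled cells if you have them, since the dim hump might just be autofluorescence.

On Thursday, keep the pHLIP labelling the same, but co-label with non-inserting K-pHLIP in another colour if you can, to mark adsorption. Add a viability dye well separated from both, such as DAPI at 0.5 to 1 µg/ml, or a fixable dye if you're fixing. Bring unlabelled dissociated spheroids, single-stain controls for compensation, and a heat-killed sample exposed to pHLIP to show whether dead cells go bright. Dissociate gently, keep the cells cold afterwards, and match wash pH and timing across samples, because pHLIP can come off at neutral pH. Record at least 20,000 live singlets each.

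Collect live pHLIP-positive, control-negative cells as your acid-exposed fraction, and live pHLIP-negative cells for comparison. Keep double positives separate as probable rim. Without the control, collect each hump that survives the live gate, leaving gaps between the gates, and don't assume middling means mildly acidic. If you're sorting, use a 100 µm nozzle and tubes containing serum, and pool extra spheroids to cover losses.

Even three live humps wouldn't prove three pH levels, since access and cell size also affect brightness. The most useful next check is a central section from the same batch, looking for a moderate rim, a dip beneath it and a bright, intact core. Brief Hoechst labelling of intact spheroids can give similar information by flow, as it marks the outer cells, but you'd need a viability dye other than DAPI.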